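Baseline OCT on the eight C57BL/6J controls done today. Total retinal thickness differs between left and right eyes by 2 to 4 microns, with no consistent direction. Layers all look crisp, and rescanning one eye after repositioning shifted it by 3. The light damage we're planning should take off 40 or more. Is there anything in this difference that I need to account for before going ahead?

No, you can go ahead. A difference of 2 to 4 microns with no consistent direction is ordinary measurement variation. It matches the 3 microns you got just by repositioning, and is at most a tenth of the loss you expect.

Compare each eye with its own baseline, using the same scan settings, segmentation boundaries and distances from the optic nerve head. If both eyes are exposed, average them so that the mouse is your experimental unit. Light damage is usually worst in the superior central retina, so report superior and inferior values separately. It's also worth extracting outer nuclear layer thickness from today's scans, since it tracks photoreceptor loss more directly. About seven days after exposure is a good time to rescan, as swelling in the first few days can mask thinning.

If your exposure protocol hasn't already been established in C57BL/6J, try it on two or three mice first. They carry the Rpe65 Met450 variant and are fairly resistant to light damage, so settings borrowed from BALB/c may do very little. Dark-adapt overnight, dilate the pupils and start at the same time each day to keep the damage consistent.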